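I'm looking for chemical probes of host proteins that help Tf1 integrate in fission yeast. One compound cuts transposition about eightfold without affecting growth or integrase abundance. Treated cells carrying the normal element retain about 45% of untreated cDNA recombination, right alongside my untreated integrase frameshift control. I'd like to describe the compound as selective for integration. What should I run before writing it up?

Run catalytically dead integrase controls first. Your treated cells still contain integrase, which supports recombination even when inactive, while the frameshift lacks it. Blocking integration alone should leave around two-thirds of normal recombination, so your compound looks about a third short.

Confirm that several active-site mutants make normal protein but cannot integrate. Assay them with solvent alongside your treated cultures, counting recombinants per viable cell, and divide the treated frequency by their mean. If the ratio stays clearly below one, drop the selectivity claim and examine cDNA synthesis, nuclear import and recombination itself.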